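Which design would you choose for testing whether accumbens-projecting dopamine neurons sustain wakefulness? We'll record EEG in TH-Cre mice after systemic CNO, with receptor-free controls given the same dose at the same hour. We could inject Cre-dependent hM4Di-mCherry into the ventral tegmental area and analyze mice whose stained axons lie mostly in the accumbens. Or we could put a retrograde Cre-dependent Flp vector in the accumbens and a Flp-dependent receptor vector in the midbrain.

Best answer: People will warn that CNO's conversion to clozapine can alter sleep, but your dosed controls address that.

Your first design defines a population by where its tagged protein ends up. That is risky in any branched cell, because the protein may build up in some branches and stay below detection in others. A broad population can then pass for a narrow one, while a drug acting on the cell bodies affects it broadly.

Mice that meet your "mostly accumbens" criterion could have many transduced neurons projecting elsewhere. If they slept more, you would credit the accumbens projection with an effect that might come from those other neurons.

In these mice, hM4Di-mCherry can appear largely confined to ventral striatum when unfused mCherry reveals a wider field, with similar midbrain expression and antibody staining for both. Trafficking probably accounts for it. A nearly empty dorsal striatum is thus no assurance that dorsal projections escape systemic CNO, and selecting animals on that appearance doesn't establish specificity.

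Take the second design, which makes receptor expression depend on having an axon at the accumbens injection site, and run the EEG test in those mice. Their collaterals remain exposed, so give your controls a Flp-dependent unfused reporter with matched serotype, promoter, titer, volume, coordinates and expression time. Confirm similar cell-body labeling and map the branches in them. Attribute any effect to accumbens-projecting neurons, and list their other targets as potentially affected.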